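An enzymologist would naturally assume that a kinase complex washed on beads is the complex that was in the cell. But isolating aPKC with its substrate probably removes bound ADP. ATP alone then triggers rapid release, and the regulators of release seem dispensable. In general, purification can silently discard a loosely bound component.

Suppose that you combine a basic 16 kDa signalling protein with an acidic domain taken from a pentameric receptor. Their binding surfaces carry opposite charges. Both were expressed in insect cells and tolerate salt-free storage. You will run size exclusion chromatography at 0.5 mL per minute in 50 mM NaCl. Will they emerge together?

Match the parts:

- Bead isolation corresponds to dilution and separation in charge-screening salt.
- The departing ADP corresponds to the basic protein.
- Dismissing the regulators corresponds to dismissing the interaction.

They may well emerge apart, even if they bind on cells. ADP can be reloaded afterwards, but here binding must be protected throughout the run.

**What to do:** Start nearly salt-free, because such a complex may last at 5 mM NaCl and mostly dissociate at 10 mM. These guide values derive from one pair. Dialyse and run in 20 mM HEPES, 5 mM NaCl, pH 7.2. Adsorption of free basic protein is tolerable, but its disappearance proves nothing, so require co-elution on SDS-PAGE. Verify the complex independently by native mass spectrometry, beginning near 5 mM ammonium acetate.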